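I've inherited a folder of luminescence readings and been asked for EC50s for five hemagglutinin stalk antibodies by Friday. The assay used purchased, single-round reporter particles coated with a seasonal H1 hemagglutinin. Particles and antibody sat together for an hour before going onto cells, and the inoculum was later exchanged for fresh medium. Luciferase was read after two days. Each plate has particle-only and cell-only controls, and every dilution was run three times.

Does the medium exchange matter? It would if I were counting multicellular influenza foci, because stalk antibodies can owe most of their potency to limiting spread, and leaving them out of the overlay hides that. But these particles enter once and make no progeny. The antibody was present for the only step it could block.

I'll analyze the plates normally, subtracting cell-only background, calculating 100 × (1 − treated signal / particle-only signal), and fitting against log concentration. I'll label the results as entry-inhibition EC50s. Nothing needs repeating.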